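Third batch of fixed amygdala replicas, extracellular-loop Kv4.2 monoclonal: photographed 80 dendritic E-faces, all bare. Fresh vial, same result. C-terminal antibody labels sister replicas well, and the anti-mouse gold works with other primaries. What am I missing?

Most likely you're photographing the wrong face, so check the P-faces on your existing grids. Each membrane protein goes with one leaflet during fracture, and your C-terminal labeling shows that plenty of Kv4.2 stays with the P-face. If your monoclonal is K57/1, expect its gold there too: despite its extracellular immunogen, it labels the cytoplasmic side in fixed amygdala. The reason is unknown, and other clones may differ.

Look for scattered extrasynaptic gold on dendrites and spines. Accept it if it matches the C-terminal pattern and disappears in identically processed knockout tissue.

If both faces are bare, fixation or hot SDS may be destroying the epitope. Before making more replicas, try immunofluorescence on identically fixed, permeabilized sections, with the C-terminal antibody alongside. Matching staining shows that the epitope survives fixation, leaving SDS damage or an epitope buried in the platinum and carbon. A band on a Western blot of brain membranes would make SDS damage less likely. If the sections are blank, try lighter fixation, such as 1 to 2% formaldehyde without glutaraldehyde, or antigen retrieval.

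For density and distribution, I'd skip the fourth batch and quantify P-faces with the C-terminal antibody, ideally validated on knockout tissue. If you need to relate Kv4.2 to an E-face marker such as AMPA receptors, label complementary double replicas. If the loop epitope itself matters, use pre-embedding immunogold, include freeze-thaw permeabilized sections and score both sides, since intact membranes could keep the antibody from its binding site. Cytoplasmic label in fixed tissue doesn't establish where the loop sits in living cells.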